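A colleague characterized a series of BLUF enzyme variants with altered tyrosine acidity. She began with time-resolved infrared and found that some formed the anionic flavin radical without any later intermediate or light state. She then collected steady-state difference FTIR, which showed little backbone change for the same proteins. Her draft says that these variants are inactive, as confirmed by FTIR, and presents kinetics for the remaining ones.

The word "confirmed" should go, because the two techniques can overlook a working enzyme for separate reasons. Inefficient switching may be undetectable after a pulse yet build up over seconds of illumination. A population that is lit-like before illumination contributes nothing to a difference spectrum. Efficiency close to wild type remains possible, although there is too little evidence to say how common that is.

The essential revision is to assay the omitted variants under continuous light. She should vary substrate, fit the Michaelis–Menten equation, and give kcat and KM as well as their ratio. Absolute dark rates, compared with wild type, will help reveal pre-activation. Any coupled assay needs checking against quenched samples developed after the light is off.

She should also record visible absorption before and during sustained illumination. A partial flavin red shift can flag activity that the infrared misses. Tyrosine pKa is no substitute for these checks, since a cutoff need not carry between proteins.

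For now, the draft should describe the spectra and leave activity open.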